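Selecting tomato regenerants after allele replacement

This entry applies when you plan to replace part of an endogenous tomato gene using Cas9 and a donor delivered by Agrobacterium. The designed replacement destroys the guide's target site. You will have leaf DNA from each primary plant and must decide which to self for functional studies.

The usual choice is an apparent heterozygote with a correct junction, but that pattern proves neither location nor inheritance. In barley cut by I-SceI at a homozygous artificial target sharing the donor's promoter, such plants usually fail.

1. Map primers against all transferred DNA to expose unintended binding.
2. Amplify both alleles across the target and digest with Cas9 and its guide. Include a parental control that cuts completely, so that a weak digest cannot mimic resistance.
3. Amplify the junction with a donor-specific primer and one outside the homology, since small mutations also block cutting.
4. Keep resistant plants and advance the junction-positive ones first. If tomato follows barley, they will be your better source of heritable replacements.
5. Compare progeny from several resistant and several half-cut plants before discarding the latter, especially if your donor cannot recreate the junction itself. About twelve selfed offspring each is one way to seek replacement homozygotes.
6. Verify both ends, because inherited events can be rearranged.

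If both classes transmit equally well, use the usual choice. Until then, give half-cut plants the spare places.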